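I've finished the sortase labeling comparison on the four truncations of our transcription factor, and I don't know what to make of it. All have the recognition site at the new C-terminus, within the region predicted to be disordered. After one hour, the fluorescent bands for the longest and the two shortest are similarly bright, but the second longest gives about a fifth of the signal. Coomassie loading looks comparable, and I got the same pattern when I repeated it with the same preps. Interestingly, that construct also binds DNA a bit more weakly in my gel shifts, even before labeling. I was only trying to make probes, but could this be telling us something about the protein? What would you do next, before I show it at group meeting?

It could, but first rule out a problem with that prep or its junction. Repeating with the same material only shows that the assay is reproducible, and a partly aggregated or clipped sample could explain both results. Soluble aggregates look normal on an SDS gel, and losing a few C-terminal residues destroys the sortase site with little change in mobility.

Start by comparing the five or so residues before each construct's motif. A run of aspartates and glutamates there can slow sortase even in a disordered tail. If only the dim construct has one, try inserting a glycine before the motif and labeling for longer. Slow ligation wouldn't itself explain the weaker DNA binding.

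Get an intact mass and check the plasmid sequence, then run size exclusion alongside the longest construct. If it's clipped, repurify quickly and cold with protease inhibitors. If it's aggregated, retest the main nonaggregated peak in both assays. Check A260/A280 too, since a ratio much above 0.7 suggests bound nucleic acid, which a heparin column should remove.

Next, label an independent prep, sampling at 15 minutes, one hour and four hours. An early, low plateau suggests a damaged fraction, while a slow, steady climb suggests a less accessible or poorly recognized site.

If clean, fresh protein behaves the same way, this endpoint may let the tail fold back onto the DNA-binding domain, hindering both. Try a flexible spacer of five to ten residues before the site, though this would also help an acidic junction, so better labeling won't prove fold-back. Measure DNA binding without the tag, in case the tag creates the effect.

For group meeting, show it as an observation from one prep per construct, alongside the four junction sequences, with three usable probes already in hand.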